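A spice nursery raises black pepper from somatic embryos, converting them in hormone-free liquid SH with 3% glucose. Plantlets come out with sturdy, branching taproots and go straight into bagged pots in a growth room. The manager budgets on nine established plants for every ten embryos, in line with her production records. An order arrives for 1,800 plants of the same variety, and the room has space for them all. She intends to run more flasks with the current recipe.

Question 1: When would a pepper conversion recipe need changing before expansion?

Answer: It would need changing if it used 3% sucrose, which produces weak taproots and can cost about half the plantlets during hardening.

Question 2: Does that concern apply to this nursery?

Answer: It does not. The medium already uses glucose, the roots are sturdy, and her records count established plants.

Question 3: How should she fill the order?

Answer: She should keep her recipe and divide the target by her overall yield, starting 1,800 ÷ 0.9 = 2,000 embryos.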